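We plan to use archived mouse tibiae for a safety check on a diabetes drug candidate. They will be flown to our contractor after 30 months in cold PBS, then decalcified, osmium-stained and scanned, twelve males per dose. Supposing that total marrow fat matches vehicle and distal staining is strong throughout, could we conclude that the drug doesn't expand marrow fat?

You would be inferring what a compartment once held from what it holds after years of storage and a journey. Anything that spills in between looks like something that was never made.

Tibiae handled this way can split at the proximal shaft and lose marrow, although neither storage nor flight is established as the cause. Proximal and total fat then read low, enough to make a real side effect disappear.

Distal fat is spared, so strong staining there validates nothing higher up. Before contouring, have someone blind to dose inspect all cross-sections for a broken cortex with missing or escaping marrow. Compare ruptured and intact bones region by region within each dose, and test proximal and total fat using only intact ones. If a dose group has none, report those values as lower bounds, which cannot clear the drug.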